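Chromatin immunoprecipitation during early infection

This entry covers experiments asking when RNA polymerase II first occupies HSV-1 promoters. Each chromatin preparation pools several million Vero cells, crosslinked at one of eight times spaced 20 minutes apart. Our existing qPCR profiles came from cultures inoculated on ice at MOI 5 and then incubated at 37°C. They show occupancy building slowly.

It would be premature to report slow polymerase recruitment, since the signal may simply count how many cells have started. Starting times differ by hours, apparently in large part through events inside the nucleus, so simultaneous entry cannot align them.

1. Inoculate at MOI 20. Five already reaches almost every cell, but the extra dose brings median onset closer to the earliest.
2. Keep dishes at 4°C for one hour, rock each quarter hour, and wash once in cold PBS to remove free virus.
3. Bring them quickly to 39°C, which defines time zero. This change compresses onset the most. Rehearse with a thermometer in a spare dish, because warming depends on vessel size.
4. Stay at 39°C until crosslinking, as cooling delays expression. Treat time-matched uninfected dishes identically, since heat affects host transcription too.
5. Verify the gain against 37°C by comparing single-cell onset spreads for a native viral gene. Support comes largely from a heat-responsive reporter and is weak for later stages.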